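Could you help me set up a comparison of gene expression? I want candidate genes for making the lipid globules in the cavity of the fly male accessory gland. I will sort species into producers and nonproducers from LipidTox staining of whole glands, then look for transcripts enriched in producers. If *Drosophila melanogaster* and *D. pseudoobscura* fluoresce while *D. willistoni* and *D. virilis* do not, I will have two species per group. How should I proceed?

The detail that stands out is *D. willistoni* among the nonproducers. Its globules give little LipidTox signal in whole glands but stain in punctured ones. You would be putting a producer in the wrong group and could discard the very genes you want.

Settle the groups first, leaving both dark species unassigned.

1. Take a few punctured and unpunctured glands from mature virgin males of each, plus *D. melanogaster* as a positive reference.
2. Give them all 4% paraformaldehyde for 20 minutes and 1:50 LipidTox in phosphate-buffered saline for an hour, then image by confocal.
3. Verify with bright-field and differential interference contrast that puncturing left the secretion in place.
4. Follow up dark samples by staining more opened glands for an hour in 1:100 LysoTracker Deep Red, which guards against a dye-specific failure without proving lipid.

Redo any test with emptied glands, a failed reference or conflicting dyes. Expect *D. virilis* to show little or nothing even after opening. Assign species from the opened glands, and then run the expression comparison.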